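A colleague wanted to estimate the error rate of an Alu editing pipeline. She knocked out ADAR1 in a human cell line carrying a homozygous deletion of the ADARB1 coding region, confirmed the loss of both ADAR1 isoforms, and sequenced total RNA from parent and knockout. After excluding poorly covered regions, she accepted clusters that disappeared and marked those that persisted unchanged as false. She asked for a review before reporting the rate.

Her analysis can go ahead. Persistence after ADAR1 loss is misleading when cells retain ADAR2, which can keep editing many repeat clusters, especially in introns. False calls must then be judged in cells lacking both enzymes. However, ADARB1 encodes ADAR2, and her parental line already lacks it, so her clone is a double knockout and a sound negative control.

Reports of residual editing differ between labs, and the routine check is that A-to-G clusters called in the clone are about as rare as C-to-T clusters. She should report the rate as planned.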